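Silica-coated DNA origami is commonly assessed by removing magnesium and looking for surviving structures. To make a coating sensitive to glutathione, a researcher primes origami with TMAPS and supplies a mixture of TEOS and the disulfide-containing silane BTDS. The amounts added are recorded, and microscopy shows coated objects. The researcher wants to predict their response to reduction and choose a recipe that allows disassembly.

BTDS carries two silicon atoms and TEOS carries one, so b moles of BTDS and t moles of TEOS give a BTDS silicon share of 2b/(2b + t). At five to one, that is 91%.

Deposition, however, depends on reaction speed as well as supply. If TEOS forms a connected network first, cutting every disulfide leaves that network standing. Even this BTDS-rich feed can therefore resist glutathione.

It follows that t should be zero, and that the slower precursor needs more material and time. Calculate moles as origami concentration × volume × nucleobases per origami × excess. For separate origami at 50 nM, use sixfold TMAPS, then 125-fold undiluted BTDS, and rotate for four days.

To verify, treat for three hours with or without fresh 10 mM glutathione, wash, and challenge in magnesium-free Tris-acetate-EDTA for at least three hours. Unreduced and TEOS-coated samples should survive, while reduced BTDS and bare samples should not.

This kinetic argument is inferred, and findings elsewhere are mixed, so check your own blend with that assay.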